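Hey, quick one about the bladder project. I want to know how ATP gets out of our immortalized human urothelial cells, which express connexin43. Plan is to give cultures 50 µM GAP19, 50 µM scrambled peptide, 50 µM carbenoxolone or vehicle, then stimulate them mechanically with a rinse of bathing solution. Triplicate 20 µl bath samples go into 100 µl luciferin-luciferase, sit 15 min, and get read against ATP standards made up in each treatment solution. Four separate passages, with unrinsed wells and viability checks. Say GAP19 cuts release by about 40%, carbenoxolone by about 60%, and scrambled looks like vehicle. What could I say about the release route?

Since connexin43 builds both hemichannels and gap junctions, I'd first ask whether GAP19 could be blocking both. Junctions don't open to the bath, so it would have to uncouple cells enough to curb the spread of a release signal. That's unlikely: GAP19 disrupts an interaction between the cytoplasmic loop and tail that hemichannels need for opening, and short exposures spare junctional coupling. Your rinse also stimulates cells across the well directly.

The drugs could affect luciferase, but standards in each treatment solution cover that, and giving them the same 15 minutes covers signal decay. Rinsing might also rupture a few cells, though to explain your result both inhibitors would have to reduce rupture substantially while scrambled peptide didn't, which is implausible with comparable viability.

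So you could say that mechanically evoked ATP release is partly mediated by connexin43 hemichannels, on pharmacological evidence. About 40% is GAP19-sensitive, which may understate their contribution if block is incomplete at 50 µM. Carbenoxolone's larger effect fits either fuller hemichannel block or an additional route such as pannexin1, so don't assign the extra 20 points to a particular channel. The remainder could be vesicular release, other channels or incomplete inhibition.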